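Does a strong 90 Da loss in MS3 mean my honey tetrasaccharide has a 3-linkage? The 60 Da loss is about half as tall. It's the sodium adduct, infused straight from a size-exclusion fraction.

Not on its own. A 90 Da loss at least five times both the 60 and 120 Da losses suggests a 3-linked reducing glucose, but a honey size fraction almost certainly contains several isomers, so your 2:1 ratio is probably a blend. Reducing fructose units can also lose 90 Da without being 3-linked.

- Separate the isomers on porous graphitized carbon, adding sodium after the column, and repeat MS3 on each peak. Reducing sugars may give two anomer peaks.
- Run nigerose, maltose, isomaltose, turanose and isomaltulose at identical settings. Both 4- and 6-linked glucose normally favor the 60 Da loss, with the 6-linked also losing 90 and 120. However, 90 can lead for a 6-linkage if MS2 removed the 3-arm from a 3,6-branch, so try another fragmentation route too.
- Compare at m/z 365, remembering that this fragment can come from either end or the middle.

If it stays ambiguous, collect the peak for methylation linkage analysis by GC-MS.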